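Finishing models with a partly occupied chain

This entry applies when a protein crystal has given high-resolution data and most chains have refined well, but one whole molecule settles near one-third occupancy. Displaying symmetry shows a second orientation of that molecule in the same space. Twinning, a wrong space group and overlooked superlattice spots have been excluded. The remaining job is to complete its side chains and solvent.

1. Rebuild in a temporary tripled cell, because lowering the contour cannot separate superimposed molecules. Include the weak chain once, clash-free, and ordered chains three times, all fully occupied.
2. Reindex to match, using (3h, k, l) for a. Extend existing free-R flags to unmeasured reflections, so REFMAC5 fills them in and separates the densities.
3. Keep translated chains identical, because the data cannot distinguish them. Validate geometry, because this map flatters the model.
4. Collapse to the measured cell, restore 0.33 occupancy and refine once for deposition, because the supercell is artificial.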